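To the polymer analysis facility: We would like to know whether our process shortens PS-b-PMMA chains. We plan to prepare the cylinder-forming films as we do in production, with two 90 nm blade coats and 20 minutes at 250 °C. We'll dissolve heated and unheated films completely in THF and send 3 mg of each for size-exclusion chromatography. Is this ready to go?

Your double coating caught my eye, as materials deposited in succession don't always behave as a single body. Each layer may develop domains before the two intermingle, which is thought to explain why stacked coats can retain a different cylinder orientation from one equally thick coat. That may well happen in your films.

It could only mislead you through a measurement sensitive to that arrangement, however. Dissolving the films destroys every domain, and our columns separate individual chains by size. Since you are also testing the very process you use, any shortening will be the shortening you care about. Please coat as planned and send both solutions.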